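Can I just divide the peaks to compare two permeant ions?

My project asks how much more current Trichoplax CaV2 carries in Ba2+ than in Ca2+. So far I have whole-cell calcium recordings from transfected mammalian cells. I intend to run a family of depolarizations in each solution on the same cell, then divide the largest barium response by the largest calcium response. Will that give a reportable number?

**Best answer:** It will once you change the waveform. In both solutions, precede each depolarization with 50 ms at -200 mV, going straight from there to the test voltage. With ordinary steps, Trichoplax CaV2 responses hold steady in Ca2+ at 30 s intervals but dwindle in Ba2+, so your ratio would depend on how many pulses you had delivered. Even waiting a minute at -100 mV fails to prevent this, whereas the brief hyperpolarization does. Before dividing, repeat one voltage in each ion and check that amplitude stays level.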